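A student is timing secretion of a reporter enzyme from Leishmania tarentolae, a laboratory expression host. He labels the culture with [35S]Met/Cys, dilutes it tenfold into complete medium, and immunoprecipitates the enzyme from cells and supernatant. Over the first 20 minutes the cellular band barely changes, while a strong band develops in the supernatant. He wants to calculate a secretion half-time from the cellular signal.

He should test a chase containing cycloheximide from the outset, and adopt it if total labeled enzyme rises without it.

Question 1. Why not fit the existing curve?

A steady cellular band plus a growing secreted band means the total is increasing. Newly labeled enzyme is probably replacing what leaves, making secretion appear slow. Dropping those points would discard real transport.

Question 2. How can he check?

Labeling can outlast dilution in some procyclic trypanosome lines, but that limited evidence does not establish it in Leishmania. He should sum both fractions at 0, 5, 10, 20 and 30 minutes, with and without drug. He can try 10–100 µg/mL final and select the lowest dose that holds the total constant.

Question 3. How does he then get the half-time?

He ends the pulse with nine volumes of warm medium containing the drug, mixes, and immediately chills the zero sample. Using three biological replicates, he fits the cellular fraction remaining to F(t) = exp(−kt) and reports ln(2)/k with a confidence interval. Comparing later decay with untreated cells checks for drug effects on secretion.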